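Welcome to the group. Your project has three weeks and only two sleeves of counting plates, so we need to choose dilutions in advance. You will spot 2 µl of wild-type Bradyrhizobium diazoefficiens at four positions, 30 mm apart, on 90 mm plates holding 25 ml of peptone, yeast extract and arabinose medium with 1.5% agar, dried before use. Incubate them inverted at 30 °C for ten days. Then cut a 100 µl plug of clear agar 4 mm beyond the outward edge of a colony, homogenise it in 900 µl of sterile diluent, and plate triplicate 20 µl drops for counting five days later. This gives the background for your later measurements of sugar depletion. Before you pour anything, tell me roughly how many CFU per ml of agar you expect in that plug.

For that plug to contain bacteria, cells have to get several millimetres beyond visible growth. B. diazoefficiens does swim, and arabinose favours its lateral flagella, so motility deserves a thought. But swimming through agar needs a soft gel, typically around 0.3%, and swarming needs a soft, wet surface. Your dried 1.5% plates should permit neither. Ten days of growth and exopolysaccharide production may widen the colony, but you are measuring from its final edge.

Could this agar differ from an uninoculated plate in some other way? It will have lost sugar and gained metabolites, because small molecules diffuse through the gel, but the cells cannot follow. Condensation could carry them across the surface, though drying and inversion make that unlikely. Neighbouring colonies are 30 mm apart and you are sampling outward, away from them.

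The size of the plug matters more. Your 25 ml gives a depth of about 4 mm, so a 100 µl cylinder is nearly 6 mm across. If you centre it 4 mm from the colony, its rim comes within roughly 1 mm of mucoid growth, and a slight slip could pick up many cells. That is a handling risk, and I would not build it into the expected count.

Then there is what a blank result can tell you. The homogenate is a tenfold dilution, and three 20 µl drops together sample 6 µl of the original agar, so a single colony corresponds to about 170 CFU per ml. Further dilutions would only use up plates. This organism also grows slowly enough that colonies may be tiny at five days, but your three weeks leave room for a later look.

I expect zero colonies, reported as below about 170 CFU per ml of agar, and I am quite confident of that. Plate only the undiluted homogenate. Measure the 4 mm to the near rim of the plug, and keep the counting plates until day eight before recording a final zero.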